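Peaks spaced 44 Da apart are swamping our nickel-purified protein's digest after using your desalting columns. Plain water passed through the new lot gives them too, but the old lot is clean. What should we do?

Please stop using the new lot and go back to the old one. A 44 Da ladder is characteristic of polyethylene glycol or a related detergent, and your water blanks point to our new columns as the source. Send us both lot numbers and the blank spectra with a request for replacements from a different lot, and keep a few unused columns for investigation.

Before running more samples, flush the injector and LC column with high organic solvent, diverted to waste, until blanks are clean. Replace the trap if the ladder persists.

Ideally, restart from leftover digest or protein that never touched the new lot. If you are short of old columns, use another C18 tip or an online trap for peptides, or a prerinsed centrifugal filter for intact protein. Test a blank with your actual elution solvent first, since acetonitrile can extract more than water does. We wouldn't rely on washing the affected columns.

If the contaminated digest is irreplaceable, use strong cation exchange. Load at about pH 3 in low salt, wash well with 0.1% formic acid in 25% acetonitrile, elute with 5% ammonium hydroxide in 30% acetonitrile, and dry. Neutral PEG washes through while peptides bind, whereas another C18 cleanup would retain both. Expect some loss, so try a portion first.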